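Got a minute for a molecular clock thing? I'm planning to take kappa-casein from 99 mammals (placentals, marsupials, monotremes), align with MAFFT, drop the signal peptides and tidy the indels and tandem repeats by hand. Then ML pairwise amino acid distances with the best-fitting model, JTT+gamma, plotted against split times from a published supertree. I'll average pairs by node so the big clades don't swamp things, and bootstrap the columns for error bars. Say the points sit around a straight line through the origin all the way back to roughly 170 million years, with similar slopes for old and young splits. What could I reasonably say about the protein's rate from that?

My first thought is that JTT was derived largely from ordinary folded proteins, and it assumes that sites keep their substitution preferences over time. Kappa-casein is largely disordered, rich in proline and glutamine, and uneven in constraint, so the best-fitting model may still fit imperfectly. Gamma absorbs much of the variation among sites, though, and the remaining error would mostly compress the oldest distances and bend the plot downwards. To fake a straight line, it would have to cancel a real rate change rather closely. I think that is unlikely, although the absolute slope will depend on the model.

The method also relies on homologous columns, which repeats and indels make harder to identify. Tidying could preferentially remove the fastest-changing stretches and lower the slope. With the same retained columns used throughout, however, that should not readily manufacture linearity. It mainly limits my claim to substitutions in the alignable mature protein.

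Finally, I wonder what the averaging hides. Each distance sums two lineages, and the deepest points rest on very few splits with shared branches, so a fast clade or a brief burst could be diluted. Column bootstraps also omit uncertainty in the dates. Some lineage variation is likely, but a large, sustained shift between early and recent mammals should still show up as different slopes, and you are supposing that it doesn't.

So I would say that the alignable part of mature kappa-casein has accumulated amino acid substitutions at a roughly constant average rate over about 170 million years, with no evident overall acceleration or slowdown. If distance is plotted against split time, the rate per lineage is half the slope, in substitutions per site per million years. That is approximately clock-like behaviour at this scale, without implying that every lineage or region has the same rate, or that the changes were neutral.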